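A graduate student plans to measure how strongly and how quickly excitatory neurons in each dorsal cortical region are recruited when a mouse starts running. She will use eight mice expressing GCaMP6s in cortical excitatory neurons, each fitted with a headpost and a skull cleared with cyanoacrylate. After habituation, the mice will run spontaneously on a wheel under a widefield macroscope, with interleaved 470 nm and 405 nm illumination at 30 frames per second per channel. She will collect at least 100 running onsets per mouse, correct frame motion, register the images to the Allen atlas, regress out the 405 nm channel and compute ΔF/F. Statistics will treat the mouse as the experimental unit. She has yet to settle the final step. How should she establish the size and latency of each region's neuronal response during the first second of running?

A widefield calcium response to running might be a few percent to ten percent ΔF/F. Running also dilates cortical vessels, and the extra hemoglobin can dim fluorescence by a few percent. Dilation can begin within several hundred milliseconds, so even the first second contains two signals of potentially similar size.

Regressing out the 405 nm channel helps, but hemoglobin absorbs violet light several times more strongly than blue, and the two wavelengths sample different depths and respond differently to oxygenation. Moreover, calcium and blood volume both change with running, so the regression can remove some real signal. Suppose a residual of 1% remains. That is a modest error in a region responding by 8%, but half the response in one responding by 2%. For a signal rising at 4% per second, it could also shift a threshold crossing by 250 milliseconds. Because vessels differ across the cortex, this could create a convincing but false order of recruitment.

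Compare the other limitations. Frames are 33 milliseconds apart, and averaging 100 onsets reduces independent noise tenfold, so sampling is unlikely to be the main problem. GCaMP6s takes roughly a couple of hundred milliseconds to rise, which blurs timing, but its kinetics should be broadly shared across regions. Motion correction handles most lateral displacement, and treating mice as the unit avoids inflated sample sizes. However, no amount of averaging removes a vascular error that recurs with every onset, and all eight mice could agree on it.

She therefore needs to measure what her corrected signal does when the fluorophore cannot report calcium. The best plan is to image a small cohort expressing GFP in the same neurons, using the same preparation, running task and processing. In both cohorts, she should average traces around wheel-defined onsets preceded by rest, then take the mean first-second ΔF/F as size and, for the GCaMP mice, time to half of the first-second peak as latency. GFP responds differently to violet excitation, so its residual is a guide to the artifact's scale and timing, and should not simply be subtracted.

She can be reasonably confident in responses and regional differences that clearly exceed that residual, reporting them as calcium signals whose latency includes the indicator's delay. Where the two are comparable, she should leave the neuronal size and latency unresolved.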